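When is a round hole a fat cell? In sections of bone grafts grown from cells in gel, dissolved fat leaves empty circles, but so, probably, do pockets of leftover gel. Unless you stain for a fat marker, you can report fat where none exists.

Whenever two things leave the same outline, counting outlines exaggerates the one you had in mind.

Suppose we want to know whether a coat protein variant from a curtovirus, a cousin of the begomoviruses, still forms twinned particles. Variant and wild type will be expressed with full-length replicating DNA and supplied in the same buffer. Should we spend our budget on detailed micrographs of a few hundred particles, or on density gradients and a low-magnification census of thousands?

The census sees pairs as the histologist sees holes. Our gel pocket is the double, two adjacent isometric shells. Given full-length DNA, a protein lacking a functional geminate interface can produce many doubles and band like wild type. We should suspect that here, in which case both census and gradient would pass a defective variant.

Choose the detailed images. Both kinds of pair contain the same protein, so structure must do the work of the histologist's marker. Score blind against wild type, record doubles, singles and uncertain particles separately, and count as geminate only those pairs whose halves meet along a straight line from edge to edge.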